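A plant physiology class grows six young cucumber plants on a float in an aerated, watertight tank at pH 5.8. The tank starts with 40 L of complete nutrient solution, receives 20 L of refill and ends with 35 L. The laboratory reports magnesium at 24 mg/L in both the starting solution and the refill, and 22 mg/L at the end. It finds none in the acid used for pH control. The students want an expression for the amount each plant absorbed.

Each concentration reading reflects how much of an element has entered the tank, how much has left the solution and how much water remains. Because transpiration and refilling change the volume, the derivation has to work in masses.

Everything supplied must end up somewhere, so input = plant uptake + amount still dissolved + other losses. Depletion is input minus the amount still dissolved. It follows that depletion = plant uptake + other losses.

Depletion thus measures uptake whenever the last term is small. For manganese, that term can be anything from zero to more than half of the depletion, even with chelation and controlled pH. Manganese uptake must come from dry mass times measured concentration, summed across tissues, and solution data alone give just its upper limit.

The class measured magnesium. At this concentration and pH it remains dissolved, and aeration cannot oxidize it to an insoluble form. Its budget can be expected to close within about 10%, as those of most nutrients do. The tank is also watertight, so the students can drop the loss term and proceed.

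1. The starting mass is 40 L × 24 mg/L = 960 mg.
2. The refill adds 20 L × 24 mg/L = 480 mg. The acid adds nothing, making the total input 1,440 mg.
3. The mass still dissolved is 35 L × 22 mg/L = 770 mg.
4. Uptake is 1,440 mg − 770 mg = 670 mg.
5. Dividing among six plants gives about 110 mg of magnesium each.

In general terms, uptake per plant = (total input − final concentration × final volume) / number of plants. This is an average for whole plants, including their roots, and the students can report it without any correction.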